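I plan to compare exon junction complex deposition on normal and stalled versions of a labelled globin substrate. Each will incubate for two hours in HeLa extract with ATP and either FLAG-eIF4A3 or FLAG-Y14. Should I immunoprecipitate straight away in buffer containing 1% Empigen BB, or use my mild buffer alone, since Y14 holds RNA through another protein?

Your choice turns on whether a disruptive reagent destroys the particular piece that you measure. A resistant core often remains after the larger structure has gone. Collagen IV still gives a strong mass spectrometry signal after collagenase digestion, probably because its end domains are spared.

Here the larger structure is the splicing complex, and the core is eIF4A3 closed around RNA and locked by MAGOH–Y14. Gentle conditions also preserve eIF4A3 that has only been recruited, so they could exaggerate deposition on your stalled substrate.

Use Empigen. The locked complex survives it without crosslinking, and Y14 recovers spliced mRNA despite its indirect grip, while the loose eIF4A3 signal disappears. Include 1% during binding and every wash. Keep half of each reaction in mild buffer for comparison, since recovery may not be lossless. Also add a stalled substrate with a first exon of about 15 nucleotides, too short for deposition. It should come down only with eIF4A3, and only when Empigen is absent.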